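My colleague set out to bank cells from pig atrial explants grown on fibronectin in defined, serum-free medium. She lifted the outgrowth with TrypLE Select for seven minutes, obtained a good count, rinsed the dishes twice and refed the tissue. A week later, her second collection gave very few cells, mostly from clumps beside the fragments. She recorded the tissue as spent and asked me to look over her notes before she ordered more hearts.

Suspect failed adhesion before calling this tissue spent. Even brief TrypLE treatment probably removes fibronectin, which rinsing cannot restore and defined medium may not replace. Cells can keep emerging, only to clump or retreat. After every collection, she should rinse, cover the dish and explants with 10 µg/mL fibronectin in saline for 30 minutes at 37°C, and then refeed. The evidence is limited and comes from human tissue, so she should divide pig tissue between recoating and plain refeeding and compare the ratios of second to first harvest.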